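A hasty reader, seeing dendritic calcium rise under an N-type calcium channel blocker, might decide that those channels admit no calcium. They do, but they also activate potassium channels that shorten the spike. Blocking them widens it, letting more calcium in elsewhere. A drug's net effect includes every process it disturbs.

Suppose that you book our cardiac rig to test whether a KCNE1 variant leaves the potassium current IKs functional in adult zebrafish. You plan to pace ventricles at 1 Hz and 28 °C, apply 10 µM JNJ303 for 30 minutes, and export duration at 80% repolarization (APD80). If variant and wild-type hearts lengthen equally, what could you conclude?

This design also reads one channel's function from a total that several channels set. APD80 stands where calcium stood, but here a second action would add to the apparent contribution. Equal responses could lead you to declare a damaging variant harmless.

We advise reporting only equal prolongation. JNJ303 scarcely inhibits zebrafish Kv7.1/KCNE1 (IC50 above 100 µM), so its usual lengthening of about 16% probably arises elsewhere. In dendrites you can disable the second process first, but this drug's real target is unknown.

Instead, look for positive evidence of IKs, using 100 µM chromanol 293B and time-matched controls in both genotypes. Export APD25 too, and check that APD80 − APD25 increases. Then suppress IKr with 10 µM E4031 for 30 minutes, making repolarization more dependent on IKs, and check that adding chromanol has a larger effect. JNJ303 passes neither test detectably. Because native channels may largely lack KCNE1, test the variant itself with zebrafish Kv7.1 in oocytes before calling it functional.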